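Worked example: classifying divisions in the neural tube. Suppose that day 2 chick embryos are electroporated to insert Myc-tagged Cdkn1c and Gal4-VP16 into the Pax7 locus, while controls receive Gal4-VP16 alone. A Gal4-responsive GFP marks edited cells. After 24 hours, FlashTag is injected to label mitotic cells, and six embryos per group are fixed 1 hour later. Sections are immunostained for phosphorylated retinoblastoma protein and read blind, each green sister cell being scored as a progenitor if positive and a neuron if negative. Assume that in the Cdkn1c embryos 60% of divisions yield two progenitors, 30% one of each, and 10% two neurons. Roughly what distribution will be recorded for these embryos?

The scoring works only once progenitor daughters have rephosphorylated retinoblastoma protein, which is dephosphorylated at mitotic exit and stays that way through early G1. Rephosphorylation generally takes several hours, yet these sisters are at most an hour old, so progenitors and neurons alike will mostly be negative. Extra Cdkn1c could prolong that wait, but at 1 hour even control progenitors will be misread. Fixation should be delayed until a time course shows that the positive fraction has plateaued in both groups, probably at around 6 hours or later.

As designed, the experiment will record most pairs, possibly nearly all, as two neurons, with few in either other class, instead of the true 60:30:10.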